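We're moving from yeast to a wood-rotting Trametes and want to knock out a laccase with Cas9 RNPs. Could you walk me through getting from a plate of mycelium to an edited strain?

I'd deliver RNPs into protoplasts with PEG, using a monokaryon so there is only one allele to edit. Trametes has several laccases, so choose two guides unique to yours and test cutting in vitro.

Grow blended mycelium in liquid for two to four days. Digest with about 10 mg/mL lysing enzymes in buffered 0.6 M mannitol for two to three hours at 30°C, then filter and wash. Mix 10 million protoplasts with roughly 10 to 20 µg of preassembled RNP and 5 µg of hygromycin donor, with 1 kb arms because homologous recombination is much poorer than in yeast. Ice for 20 minutes, add 40% PEG with calcium, and regenerate overnight with osmotic support before selecting at a pretested dose.

Purify colonies by hyphal tipping, sequence both junctions and confirm the wild-type allele is gone. Other laccases can mask the knockout on ABTS plates.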